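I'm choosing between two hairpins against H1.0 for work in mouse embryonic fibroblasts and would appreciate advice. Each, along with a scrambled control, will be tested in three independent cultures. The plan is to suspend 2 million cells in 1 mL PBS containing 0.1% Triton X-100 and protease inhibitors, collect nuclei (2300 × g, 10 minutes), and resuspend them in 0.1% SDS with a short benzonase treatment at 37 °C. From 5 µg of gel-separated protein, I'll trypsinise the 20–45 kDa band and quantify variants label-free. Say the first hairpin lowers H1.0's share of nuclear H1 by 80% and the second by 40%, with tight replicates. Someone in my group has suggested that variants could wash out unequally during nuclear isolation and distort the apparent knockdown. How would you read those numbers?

Your colleague's suggestion depends on how much H1 leaves the nuclei in this buffer, and on whether that loss differs between cultures given different hairpins.

H1 variants do differ in their affinity for chromatin, and they exchange on and off it in living cells. However, their binding is largely electrostatic, and stripping them in bulk takes roughly 0.4–0.6 M salt or acid. PBS supplies about 0.15 M salt, and 0.1% Triton disrupts membranes without doing much to histone–DNA contacts. Most H1 should therefore pellet with the nuclei. The SDS and benzonase come after collection, so the H1 they release stays in your sample.

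Any modest variant-specific loss would also apply to the scrambled control and both knockdowns. If you recovered, say, 90% of H1.0 and 80% of the other variants, H1.0's share would be slightly inflated in every sample, and that bias would almost entirely cancel when you divided by the control. To turn two equally effective hairpins into an 80% and a 40% reduction, the isolation would have to recover H1.0, relative to the other variants, about three times better with one hairpin than with the other. Nothing about the same cells in the same mild buffer makes that plausible.

I would read the numbers at face value. The first hairpin leaves H1.0 at about a fifth of its normal share of nuclear H1, whereas the second leaves about three fifths. With tight replicates across three independent cultures, that threefold gap in residual H1.0 is convincing, and you have no need to change the isolation. The first hairpin gives the stronger knockdown, so use that one.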